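Skimming a table of drug midpoints, I'd have labelled some resistant topoisomerases sensitive. The concentration giving half-maximal DNA breakage can be normal even when maximal breakage has dwindled, because every enzyme is scored against its own plateau. The plateau has to be inspected separately.

My other reading was on mapping protein binding in yeast with a fused nuclease. The signal is divided by a free-nuclease control, which a mutation can strengthen, so unchanged binding reads as a loss. The common thread is a point of comparison that moves with the condition under test.

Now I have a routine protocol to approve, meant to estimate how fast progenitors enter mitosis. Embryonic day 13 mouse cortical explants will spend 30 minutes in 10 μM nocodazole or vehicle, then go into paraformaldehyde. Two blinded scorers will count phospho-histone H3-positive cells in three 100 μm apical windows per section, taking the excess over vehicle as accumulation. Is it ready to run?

Those windows make tissue length our point of comparison, and nothing tests whether it stays put. They hide its change much as a midpoint hides the plateau. If length rises, as the free nuclease does, we'll underestimate accumulation and might even calculate a negative entry rate.

Half an hour of nocodazole can thin the wall and expand the apical surface 1.2–1.3-fold in length, removing about 20% of the cells from each window. The evidence from other labs is mixed, so I want it checked before I sign.

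Unlike the yeast control, our reference needn't be replaced, since I can measure its shift. We'll trace between identical landmarks before and after incubation, divide the treated length ratio by the vehicle's, and multiply treated density by that factor before subtracting control. Nocodazole may also stop nuclei arriving, so I'll report the corrected difference as net accumulation and require live tracking for an entry rate.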